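Spores of fission yeast can be killed for failing to inherit a particular wtf gene. In some laboratory stocks, however, a related gene has picked up part of its sequence, probably by gene conversion, and protects them. A cross in that background makes an effective killer appear weak.

The human cell line HepG2 misleads through a loss. It has scarcely any transcript for NSD1, a chromatin enzyme found in most cells. Silencing the gene there probably accomplishes little, which invites the mistaken conclusion that other enzymes cover for it.

Whether a stock has gained a function or lost one, its history can be mistaken for the behaviour of the thing tested.

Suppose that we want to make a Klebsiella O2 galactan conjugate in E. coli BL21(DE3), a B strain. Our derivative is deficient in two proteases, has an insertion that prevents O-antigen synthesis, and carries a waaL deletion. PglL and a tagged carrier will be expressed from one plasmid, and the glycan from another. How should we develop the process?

An insertion stops a pathway without clearing away its other enzymes. BL21 may therefore resemble the yeast, with a resident activity that makes PglL appear inefficient. Unlike the deficiency in HepG2, this would call for taking something out.

In K-12, residual O-antigen genes can suppress glycosylation after waaL is deleted, and removing wbbH through wbbL can raise O2 conversion by PglL from roughly 10% to 90%. Other systems perform well without this, and BL21 has a different cluster, so here it is only a suspicion. Measure the glycosylated fraction on an unsaturated blot first. If it is low, confirm that the glycan is made, identify BL21's own remaining O-antigen genes, and try deleting those the foreign pathway doesn't need. If they interfere, both conversion and sugar per litre should rise under identical induction.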